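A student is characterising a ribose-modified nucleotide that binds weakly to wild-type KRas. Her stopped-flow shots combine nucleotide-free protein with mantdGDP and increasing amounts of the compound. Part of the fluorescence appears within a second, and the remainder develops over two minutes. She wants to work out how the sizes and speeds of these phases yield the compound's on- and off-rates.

Suppose a fraction f of KRas can bind immediately, and probe wins a share p of it. Prompt signal is then fp, leaving

delayed signal = f(1 − p) + (1 − f).

Only the first term reflects competitor release. The second, inferred to be around a quarter in some preparations, reflects slow protein conversion. Ignoring it exaggerates the compound's on-rate.

Without competitor, p = 1 and only conversion survives. She should therefore record two minutes with probe alone. If that rises beyond numerically integrated one-step binding, she should add reversible conversion and fit all traces globally.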